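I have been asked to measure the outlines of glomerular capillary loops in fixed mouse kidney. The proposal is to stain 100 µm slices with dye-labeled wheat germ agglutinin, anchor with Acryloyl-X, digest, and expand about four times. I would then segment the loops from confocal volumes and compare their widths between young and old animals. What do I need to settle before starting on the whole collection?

Every outline here depends on a lectin signal surviving in a gel. In mouse brain, standard anchoring retains wheat germ agglutinin (WGA) signal poorly, on top of the 64-fold dilution, so a bright slice guarantees nothing. Streptavidin anchoring gives more signal there. Results vary between labs, though, and neither the loss nor the remedy is established for kidney, so I need a pilot.

I'll borrow the brain recipe. After mild permeabilization, I'll give 16.7 µg/mL biotinylated WGA and then 20 µg/mL streptavidin acrylamide, each for 20 hours at room temperature and each followed by washing, with no free biotin around. Then come Acryloyl-X, gelation, digestion and washing. Last is 6 µg/mL ATTO643 biotin overnight, before I wash and expand.

One adjacent slice gets the proposed direct stain. Another gets the streptavidin procedure without WGA, which matters because kidney is rich in endogenous biotin. I'll match the imaging settings.

If the direct stain outlines the loops, it stays. If both stains are faint, I'll check staining and penetration before gelation. If it is faint and the streptavidin slice clearly beats it and the control, I'll change over.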